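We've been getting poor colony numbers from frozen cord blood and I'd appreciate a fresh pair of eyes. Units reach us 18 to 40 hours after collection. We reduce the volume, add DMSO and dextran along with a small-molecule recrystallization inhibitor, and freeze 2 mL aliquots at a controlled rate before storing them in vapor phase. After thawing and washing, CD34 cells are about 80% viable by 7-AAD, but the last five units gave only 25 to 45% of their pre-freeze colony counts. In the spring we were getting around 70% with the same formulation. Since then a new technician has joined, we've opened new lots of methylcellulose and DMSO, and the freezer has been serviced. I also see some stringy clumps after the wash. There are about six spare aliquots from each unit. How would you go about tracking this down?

I would suspect thawing and washing first, aggravated by older units. Stringy clumps suggest DNA from dead granulocytes trapping cells, and 7-AAD misses both lost and early apoptotic cells.

1. Compare absolute viable CD34 counts before freezing and after washing, and plot colony recovery against unit age, including spring's data. If age tracks with failure, prioritize freezing within 24 hours.
2. Have the new technician and an experienced colleague each thaw an aliquot from two units. Split each between your usual wash, gradual dilution in dextran and albumin without spinning, and a wash with DNase I (about 100 µg/mL, with magnesium and no EDTA). Rescue identifies the wash, while an operator gap calls for retraining. Calculate colonies per original volume so losses remain visible.
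3. Plate the same suspensions in another methylcellulose lot, alongside a spring aliquot if available. The medium is especially suspect if lots changed between pre-freeze and post-thaw assays.
4. If only spring cells grow well, look before the thaw. Compare freezer traces across the service, and check that DMSO goes in slowly and cold, with freezing started within about 15 minutes. Then split a fresh unit between two DMSO lots, and between the freezer and a passive container.

That leaves four aliquots from each tested unit to confirm the fix.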